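An inhibitor can disturb more than the step it was bought to stop, and when both disturbances feed one measurement, the intended target gets the credit for both.

Cell biologists use bafilomycin to halt digestion in lysosomes, hoping to catch proteins delivered there. But the pump it inhibits also acidifies the Golgi, an earlier station. Long treatment can strand a protein there, probably by stalling its exit, so delivery is underestimated.

Neuroscientists block T-type calcium channels to learn how much calcium these admit. The drugs also shrink the voltage spike that opens other channels, so the T-type share is probably overestimated. In each case the tool alters the conditions of the measurement.

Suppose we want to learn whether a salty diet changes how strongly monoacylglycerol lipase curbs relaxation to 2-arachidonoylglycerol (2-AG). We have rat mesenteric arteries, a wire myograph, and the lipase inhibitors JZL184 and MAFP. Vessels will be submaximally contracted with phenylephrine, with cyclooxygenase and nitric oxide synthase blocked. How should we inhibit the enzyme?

We too will be subtracting a drugged response from a normal one, and contraction, like the spike, must stay steady for that to work. The analogy can't tell us whether it will. As it happens, both inhibitors reportedly relax these arteries at the 1–10 µM customary in cell work. Documentation is sparse and the cause unknown, but the lost tension would exaggerate the enzyme's role and might fake a dietary difference.

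Unlike bafilomycin in that lysosome experiment, these drugs needn't be abandoned, only kept below the level at which they relax the artery themselves. Use 300 nM JZL184 or 30 nM MAFP for 40 minutes, which is sufficient to strengthen relaxation to 2-AG. In each diet group, first run inhibitor alone against vehicle for a full curve's time, and dilute further if contraction fades.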